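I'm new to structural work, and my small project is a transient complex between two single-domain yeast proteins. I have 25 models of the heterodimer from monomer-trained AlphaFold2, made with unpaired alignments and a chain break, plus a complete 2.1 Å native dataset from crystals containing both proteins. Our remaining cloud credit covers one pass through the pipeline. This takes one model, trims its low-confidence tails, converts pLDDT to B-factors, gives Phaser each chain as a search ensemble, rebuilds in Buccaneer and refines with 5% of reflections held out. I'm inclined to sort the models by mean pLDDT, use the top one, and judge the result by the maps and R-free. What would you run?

Sorting by mean pLDDT suits this job, because of how your pipeline uses the model. That score describes local confidence and says little about whether two proteins are docked correctly. With a transient complex, monomer-trained AlphaFold2 and unpaired alignments, the predicted interface could easily be wrong in all 25 models. But Phaser receives each chain separately and finds its orientation and position from the diffraction data, so the predicted docking is discarded. You only need two reasonably accurate folds, which is roughly what pLDDT estimates.

A high mean could conceal one weaker chain, or be swayed by floppy tails. For two single-domain proteins, though, the leading models will probably have very similar cores, and the tails get trimmed anyway, so I would expect little gain from reranking. There are no hinges between domains to misplace, and loops or side chains that shift on binding should be within Buccaneer's reach with complete 2.1 Å data. Feeding Phaser raw confidence scores as B-factors would downweight the best atoms, but your conversion step already handles that.

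The crystal could also lack one partner, except that you know both are present. That leaves the possibility of a convincing-looking wrong solution, and your criteria are well suited to catching it. A wrong placement usually leaves R-free stuck around 0.5 with broken density, whereas a correct one should fall towards 0.30 or below as rebuilding proceeds, with the maps showing features the search model lacked. Success isn't guaranteed, but I think your odds are good.

Take the top model by mean pLDDT, run the pipeline as it stands, and judge it by the maps and R-free.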